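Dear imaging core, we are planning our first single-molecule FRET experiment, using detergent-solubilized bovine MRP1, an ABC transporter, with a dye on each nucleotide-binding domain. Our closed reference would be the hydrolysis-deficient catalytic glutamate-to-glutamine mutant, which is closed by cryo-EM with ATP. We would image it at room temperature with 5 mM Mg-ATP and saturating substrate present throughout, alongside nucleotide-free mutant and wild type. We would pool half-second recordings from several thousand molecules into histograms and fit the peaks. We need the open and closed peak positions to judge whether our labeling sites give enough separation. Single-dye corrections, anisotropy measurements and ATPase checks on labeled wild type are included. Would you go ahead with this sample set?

What they need is the distance between two fitted FRET peak centers. The domains must adopt open and closed arrangements, the dyes must report those distances, and each state must last long enough, in enough molecules, to form a peak. The populations need not be pure, because peak areas can change without moving the centers.

My first doubt is whether a mutant that is closed on a cryo-EM grid will be closed here. The substitution preserves ATP binding while greatly slowing hydrolysis, and 5 mM Mg-ATP stays present throughout. Any molecule that reopens can reload and close again. Room temperature should, if anything, lengthen the closed dwell, so I expect a substantial closed population.

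Could saturating substrate hold it open? Substrate binds the inward-facing form, so that is conceivable. But what I know of MRP1 is that substrate draws the domains closer and stimulates ATPase activity, which means it promotes entry into the closed state. With hydrolysis disabled, molecules should accumulate there. A residual open fraction would be recognizable from the nucleotide-free mutant.

Are half-second recordings too short? They would be for measuring slow transitions, but thousands of snapshots sample the populations well. Rapid exchange could blur the two states into an intermediate value, yet the trapped dimer should far outlast a camera frame. The open protein may give a broad peak because it is flexible, and that width is part of the separation they need to judge.

Finally, the dyes could change brightness or orientation without a change in distance, or labeling could disable the transporter. The single-dye corrections, anisotropy and ATPase measurements address those possibilities, while comparing nucleotide-free mutant with wild type shows whether the mutation shifts the open position.

None of my doubts survives as a reason to alter the design. I am fairly confident it will tell them whether their labeling sites give enough separation, and I would go ahead with this sample set as it stands.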